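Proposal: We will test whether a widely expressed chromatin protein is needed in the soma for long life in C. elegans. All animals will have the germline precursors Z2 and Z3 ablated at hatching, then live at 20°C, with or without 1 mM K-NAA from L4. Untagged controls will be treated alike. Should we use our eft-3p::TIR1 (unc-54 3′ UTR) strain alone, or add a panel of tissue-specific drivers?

Review: The claim rests on one supposedly selective tool, and such tools can draw in other populations and exaggerate the intended one's role. The marker O4, for instance, overcounts myelin-forming cells in reprogrammed rat cultures because incompletely converted cells display it too.

This driver can likewise deplete protein in germ cells, probably through weak expression there. Reports conflict, so anyone claiming somatic action in intact worms should measure the germline protein and compare germline-only with single-tissue depletion.

That error requires germ cells, however, and Z2 and Z3 give rise to all of them. Every cell left when auxin arrives is somatic. Use the single strain, and compare survival with and without auxin against the untagged controls, as proposed.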